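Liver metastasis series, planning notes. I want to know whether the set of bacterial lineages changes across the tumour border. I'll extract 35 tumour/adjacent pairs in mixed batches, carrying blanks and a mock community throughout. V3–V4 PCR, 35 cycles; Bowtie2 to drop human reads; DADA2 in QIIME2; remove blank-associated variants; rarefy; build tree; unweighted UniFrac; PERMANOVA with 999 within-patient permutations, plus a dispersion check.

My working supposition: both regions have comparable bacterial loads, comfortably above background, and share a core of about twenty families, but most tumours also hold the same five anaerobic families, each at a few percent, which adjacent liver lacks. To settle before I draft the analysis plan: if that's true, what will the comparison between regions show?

Let's draw the tree with twenty shared families, then add five that appear only in tumours. Unweighted UniFrac measures the fraction of branch length unique to either sample. If families contribute comparable lengths, our five account for very roughly a fifth of the total. Because the same branches recur in most tumours, the shift points the same way across patients.

What else differs between the regions? Ordinarily we would worry about bacterial load, since identical reagent contamination takes a larger share of the poorer sample and fails to cancel. Here the loads are comparable and well above background, and the batches are mixed, so that has little room to act. Blank filtering could delete a real anaerobe if it leaked into a blank, but losing all five families that way is unlikely, and we can check the removal list.

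Could the result be a quirk of our metric? A weighted measure would emphasise the abundant core and might give a different effect size. But we are asking which lineages are present, and that is what unweighted UniFrac measures. Sporadic rare variants will add noise, though they would have to swamp five recurring family-level branches across 35 pairs to hide the signal.

Nor should rarefaction erase them. At an illustrative depth of 2,000 bacterial reads, a family at 2% contributes about forty. The newcomers dilute the tumour's core only modestly, so few core lineages should drop out of view.

If the supposition holds, we should see a significant difference between regions in the paired PERMANOVA, plausibly at or near the 0.001 floor set by 999 permutations. Most tumours should shift together in the ordination, while those lacking the anaerobes sit nearer adjacent liver. That mixture may also alter dispersion, but the consistent shift reflects a real gain of lineages, and we can draft the analysis as planned.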